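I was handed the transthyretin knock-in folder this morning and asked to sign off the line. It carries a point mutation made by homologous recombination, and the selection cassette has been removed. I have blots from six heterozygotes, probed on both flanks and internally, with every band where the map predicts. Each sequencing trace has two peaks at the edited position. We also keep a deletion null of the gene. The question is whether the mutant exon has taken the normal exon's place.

Ordinarily I would match bands to the map, note the double peak and sign, but those checks describe only local structure. A tandem duplication extending beyond the restriction sites could put both exons on the targeted chromosome. I would never notice, since the other chromosome contributes the normal band and base regardless. There is too little evidence to say how often this happens, so I will test our line.

First, I will cross carriers to the null, after confirming that its band is absent or distinguishable. Knock-in/null pups should have no normal band. Seeing targeted, null and normal bands together would reveal an extra copy. Homozygotes would also serve, but duplicated ones can be scored as heterozygotes, so I must not mistake their apparent absence for lethality.

While they breed, I will run digital PCR beside the mutation. Copy number is 2 × (target/reference in the carrier) ÷ (target/reference in wild type). Replacement predicts two copies, equal normal and mutant signals, and a half-strength normal band after loading correction. Retention predicts three, a 2:1 ratio and a full-strength band. Sanger peak heights are too crude for this.

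If either test is abnormal, I will sequence the genome, ideally from a homozygote. A duplication should double the depth and leave only about half the reads mutant. Depth boundaries and junction reads will give its extent and orientation.

Short reads may not tell me which copy is mutated. For that I will pick a rare restriction site unique to the engineered copy, predict fragments for each order and run a pulsed-field Southern.

Finally, I would sequence cDNA from knock-in/null tissue and quantify both proteins by targeted mass spectrometry with labelled peptides. Totals can look normal, and transcript proportions need not match protein proportions. I would also list other duplicated genes, including intronic ones.

Today I can certify only that the mutation is present and the fragments are consistent with correct targeting.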